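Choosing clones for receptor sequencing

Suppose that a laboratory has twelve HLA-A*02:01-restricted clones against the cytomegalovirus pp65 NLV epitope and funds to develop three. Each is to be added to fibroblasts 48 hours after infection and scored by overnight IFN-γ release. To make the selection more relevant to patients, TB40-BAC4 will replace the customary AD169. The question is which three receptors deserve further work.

Most people would keep the established schedule and pick the three highest readings. Those readings could be noise, because NLV clones that recognize AD169-infected fibroblasts can fall to background when they first meet TB40-BAC4-infected cells at 48 hours. Falling back on the AD169 ranking would leave recognition of the clinical-like strain untested.

Nor does a blank reading prove a receptor useless. Engineered pp65-specific T cells respond to TB40 in continuous co-culture, where higher-avidity receptors perform better. Findings vary between laboratories, whose designs differ in dose and effectors as well as timing, so the screen must be checked locally.

Take a few clones with strong peptide responses and test them on uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected cells of one fibroblast line. At a fixed virus dose, start co-culture either at infection or two days afterward. Measure IFN-γ in undiluted medium 24 and 48 hours after each start. If only the positive controls respond, longer continuous co-culture is a reasonable first adjustment. Rank all twelve once TB40-BAC4 gives readings clearly above uninfected cells.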